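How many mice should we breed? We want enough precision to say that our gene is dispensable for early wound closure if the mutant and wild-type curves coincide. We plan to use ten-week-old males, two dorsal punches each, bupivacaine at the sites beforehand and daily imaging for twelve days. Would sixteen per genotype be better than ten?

The number depends on the contrast, and yours uses a baseline that has itself been treated. If that treatment shifts the outcome the way the mutation would, some of the effect is lost before any statistics begin. People tracking immune cells meet this when cells in a supposedly gradient-free control drift anyway, possibly because the gel binds attractant. Subtracting that drift understates real migration.

Your injected wild types could be similarly displaced towards slow healing, and extra mice would only tighten the interval around a misleading zero. Bupivacaine at the wound can hold back closure for days and cancel a real genotype gap, even with both groups dosed and no change in the day they finish. Not every lab sees this, so build in a check.

Breed for four concurrent arms, with each genotype randomised to bupivacaine or saline, and arrange other pain relief for all with your vet. Run a pilot measuring area under the normalised closure curve for days 0–5, averaging the two wounds within each mouse. Use its variance to size the groups for the interaction, meaning the genotype gap with saline minus the gap with drug. Any claim that the gene is dispensable must rest on a narrow interval around zero in the saline arms.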